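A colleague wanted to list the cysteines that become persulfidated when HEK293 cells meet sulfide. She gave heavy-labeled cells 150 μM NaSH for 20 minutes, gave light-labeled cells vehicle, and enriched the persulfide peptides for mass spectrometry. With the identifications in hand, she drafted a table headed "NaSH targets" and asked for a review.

Such lists arise even without treatment, because resting cells already contain persulfides. A short NaSH pulse can leave almost no sites measurably increased, even where polysulfide or hours of a slow donor raises most. Before naming targets, she should pilot NaSH and a Na₂S₄ positive control against vehicle, normalizing ratios to unenriched input. If only Na₂S₄ shifts them, NaSH caused no detectable induction. If neither does, she should troubleshoot. Her own check matters because labs differ: sulfide salts can raise total persulfidation in other cells over 1 to 24 hours, and the discrepancy remains unexplained.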